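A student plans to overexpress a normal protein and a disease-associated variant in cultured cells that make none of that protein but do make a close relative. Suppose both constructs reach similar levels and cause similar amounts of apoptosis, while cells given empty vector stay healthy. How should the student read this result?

**1. Does equal killing show that the variant is benign?**

No. A toxic control can conceal a harmful variant. In HeLa cells, wild-type JIP3 toxicity depends on the paralog JIP4, whereas the R578C variant stays toxic after JIP4 knockdown. For another pair, such masking is a risk to test.

**2. Which experiment could separate the constructs?**

Confirm the paralog by blot. Treat cells with control or paralog siRNA, then give each group vector, wild type or variant. Express viability and caspase-3/7 activity relative to vector with the same siRNA, and verify knockdown and matched construct levels throughout. Selective rescue is not assured, particularly if the paralogs do not associate. Also try two lower plasmid doses and use one if it separates the constructs at matched expression, although this is not known to work as well.

**3. What follows from each outcome?**

If only wild type is rescued, confirm with a second siRNA, retain knockdown in the assay, and count this as support for toxic gain of function. If the constructs respond alike or vector cells sicken, withhold classification and use inducible or endogenous expression.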